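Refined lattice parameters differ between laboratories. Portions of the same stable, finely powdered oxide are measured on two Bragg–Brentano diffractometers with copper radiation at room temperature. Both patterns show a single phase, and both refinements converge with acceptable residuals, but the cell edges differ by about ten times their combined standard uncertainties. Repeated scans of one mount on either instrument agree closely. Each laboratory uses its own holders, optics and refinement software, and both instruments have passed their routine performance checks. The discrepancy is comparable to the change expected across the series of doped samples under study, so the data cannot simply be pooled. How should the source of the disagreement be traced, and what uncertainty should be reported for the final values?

Have both laboratories measure the oxide mixed with a certified internal standard. The likeliest cause is a systematic peak position error, especially specimen height, being absorbed into the cell. Refinement uncertainties mainly reflect counting statistics and can easily be ten times too small, while rescanning one mount does not test mounting errors.

Split one blend containing 10 to 20 wt% certified silicon, or less lanthanum hexaboride if silicon overlaps your peaks. Measure three to five freshly packed mounts per laboratory to at least 120° 2θ. Fix the standard's cell at its certified value and refine displacement and the oxide cell. Then work through these causes:

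- Specimen displacement shifts low-angle peaks by about 0.025° for a 50 µm error. Scatter between mounts points to packing, and a constant offset to the holder or zero. Calibrate zero separately and fix it, because the two corrections correlate strongly.
- Analysis choices, including wavelength, Kα2 treatment and axial divergence, can bias the cell despite good residuals. Swap the existing raw files first, as this is the quickest test. If the difference follows the software, agree on one model.
- Transparency matters for weakly absorbing or loosely packed powders. Test a thin layer on a zero-background plate.
- Temperature changes a typical oxide cell by about 10 parts per million per kelvin, so record it inside each enclosure.

Report the calibrated mean with a standard uncertainty that combines, in quadrature, the standard error from independent mounts, the certificate and temperature uncertainties, and any remaining laboratory bias. Quote an expanded uncertainty with k = 2, and list the refinement value separately. Until the offset is explained, give both results and treat their difference as the scale of the uncertainty.

For the doped series, use the internal standard throughout and pool data only once several shared compositions agree. Failing that, measure the whole series on one instrument in random order, since the common bias largely cancels in differences between samples.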